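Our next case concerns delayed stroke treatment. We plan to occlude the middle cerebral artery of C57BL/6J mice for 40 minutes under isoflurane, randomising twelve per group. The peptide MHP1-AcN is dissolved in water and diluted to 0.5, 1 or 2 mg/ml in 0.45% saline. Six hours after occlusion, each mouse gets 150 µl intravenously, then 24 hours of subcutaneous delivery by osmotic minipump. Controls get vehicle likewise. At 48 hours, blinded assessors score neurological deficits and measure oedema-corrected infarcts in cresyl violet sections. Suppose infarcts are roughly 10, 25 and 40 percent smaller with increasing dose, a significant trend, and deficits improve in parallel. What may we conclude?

Let's ask what separates treated mice from controls besides the peptide. Both get the same anaesthesia, occlusion, bolus and pump. The half-strength saline is hypotonic, but both receive it, so its effect should cancel. Even if higher doses carry a little more water from the stock, the entire 150 µl is only roughly one percent of body water, and a fraction of that won't explain a 40 percent smaller infarct.

What about the peptide sitting in a warm pump for 24 hours? Precipitation or degradation wouldn't cancel against vehicle, but it would reduce active exposure and so tend to weaken the benefit. The intravenous bolus escapes that problem, and the graded response tells us that the groups received meaningfully different exposures. Any loss would affect our estimate of potency without creating protection.

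Could we be measuring less swelling rather than less dead tissue? Oedema needn't cancel if treatment changes it, but we have corrected for it. Residual error is unlikely to approach 40 percent, and the blinded neurological scores give us separate evidence of benefit.

So we may conclude that MHP1-AcN, started six hours after occlusion as a bolus followed by infusion, dose-dependently reduces infarct size and neurological deficits at 48 hours in this mouse model of transient ischaemia, with roughly 40 percent smaller infarcts at the highest dose. The trend doesn't establish that the lowest dose works on its own, and lasting benefit would need later endpoints.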